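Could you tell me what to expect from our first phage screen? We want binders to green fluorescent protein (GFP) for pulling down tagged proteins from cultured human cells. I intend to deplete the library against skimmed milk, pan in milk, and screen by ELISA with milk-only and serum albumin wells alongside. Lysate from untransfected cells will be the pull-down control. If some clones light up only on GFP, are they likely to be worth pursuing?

A hasty verdict that milk-panned clones cannot be trusted would wrongly hold up good leads. Hidden cross-reactivity with the blocker is a concern when it contains a relative of the target, as with lysozyme and milk's α-lactalbumin. Your target is GFP, which has no homologue in milk, so ordinary controls suffice.

Expect useful clones to give strong GFP signals with little on milk or albumin. Discard those that bind the control wells, then compare pull-downs from tagged and untransfected lysates. Go ahead as planned, and keep the clones that recover the tagged protein cleanly.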